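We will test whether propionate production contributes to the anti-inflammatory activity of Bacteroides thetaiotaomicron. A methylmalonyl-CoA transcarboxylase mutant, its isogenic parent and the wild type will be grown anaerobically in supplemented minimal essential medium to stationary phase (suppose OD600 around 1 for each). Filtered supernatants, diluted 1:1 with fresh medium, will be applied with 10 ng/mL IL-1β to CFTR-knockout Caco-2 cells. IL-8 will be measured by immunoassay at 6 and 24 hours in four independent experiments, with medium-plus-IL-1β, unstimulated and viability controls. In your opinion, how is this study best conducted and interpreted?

Let's draw the pathway first. B. thetaiotaomicron makes propionate through succinate and methylmalonyl-CoA, so the mutant should release much less of it. A dense parental culture might contain roughly a few millimolar, which after twofold dilution is still plausibly active on Caco-2 cells. Similar final densities make lower biomass an unlikely explanation for any difference.

What else changes when we block that route? Succinate will probably rise, and acetate may shift, so higher IL-8 with the mutant could reflect something gained as well as propionate lost. To explain the result, those changes would have to rival propionate's effect. That is less likely, since propionate readily enters cells and inhibits histone deacetylases at millimolar levels. We can settle it by measuring the three acids and restoring propionate to the parental level in mutant supernatant, where the extra succinate remains.

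We might also worry that spent medium is acidic and depleted, lowering IL-8 by stressing the cells. However, half our mixture is fresh medium, all strains receive the same handling, and we have viability controls. Matching the final pH deals with most of the remaining concern.

So we can run the study essentially as planned, with the acid measurements and add-back strengthening the attribution. Our main comparison is mutant against isogenic parent, while the wild type checks that the parental background behaves normally. We expect parent and wild type to lower IL-8 relative to medium plus IL-1β, and the mutant to lower it less, probably most clearly at 24 hours. With viability preserved, that supports a contribution from propionate production, and rescue by add-back identifies propionate itself. Residual suppression by the mutant would suggest other active products, while equal suppression despite confirmed loss of propionate would mean it is dispensable under these conditions.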